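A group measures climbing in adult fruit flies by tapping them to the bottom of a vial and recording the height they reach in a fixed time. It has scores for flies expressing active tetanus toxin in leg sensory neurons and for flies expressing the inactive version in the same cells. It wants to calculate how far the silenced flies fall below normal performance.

Write B, I and T for mean height with no toxin, inactive toxin and active toxin. The desired deficit splits into two parts:

B − T = (B − I) + (I − T)

The existing data supply only the second. The first cannot be assumed zero, because inactive toxin sometimes weakens behavior, placing I between B and T. Using I as normal would then understate both normal climbing and the deficit. No general correction exists, so test background-matched flies expressing neither toxin alongside both groups. Report B as normal and estimate all three differences with Tukey intervals.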